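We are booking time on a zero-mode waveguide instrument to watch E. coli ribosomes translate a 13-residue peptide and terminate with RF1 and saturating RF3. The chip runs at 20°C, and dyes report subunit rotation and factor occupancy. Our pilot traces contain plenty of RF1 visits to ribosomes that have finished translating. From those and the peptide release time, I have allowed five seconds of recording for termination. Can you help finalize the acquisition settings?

Repeated visits like those arise when a ribosome stays on its message after termination and binds RF1 again. By then it has completed a slow activation step, so it rotates promptly. The visit that actually frees the peptide has to wait for activation, however much RF3 is present. Release itself takes only about 0.5 s, so adding it leaves most of the wait uncounted.

For your peptide, budget roughly 15 s from first binding to rotation, and double that for very short products. A five-second window would miss most events.

Allow about six minutes for termination, at 10 frames per second. Reduce illumination until the dyes last around 300 s. If they survive only as long as the mean wait, you lose half the events and halve the apparent mean.

Run one chip without ribosome recycling factor. In each well, score the first RF1 binding after elongation apart from all subsequent ones. The waits should differ greatly, while RF1 should leave about a second after rotation in both groups.

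Check the chip's actual temperature too, since at 30°C the wait shrinks to about a second.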